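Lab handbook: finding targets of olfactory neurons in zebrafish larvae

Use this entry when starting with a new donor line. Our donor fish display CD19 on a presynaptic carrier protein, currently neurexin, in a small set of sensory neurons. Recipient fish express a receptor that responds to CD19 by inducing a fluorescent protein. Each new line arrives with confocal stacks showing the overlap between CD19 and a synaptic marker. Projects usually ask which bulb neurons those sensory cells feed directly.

A map accepted on marker overlap alone may show bystanders as synaptic targets. In flies, well-enriched neurexin fusions still trigger synthetic Notch in non-partners, probably through ligand outside synapses.

1. Build synaptobrevin and syndecan carriers too, because these are the better starting points. Put the CD19 ectodomain at synaptobrevin's carboxyl end, past the membrane span, or at syndecan's amino end. Give the receptor neuroligin's intracellular domain for postsynaptic targeting.
2. Use donors with identifiable glomeruli, and limit the receptor and a membrane reporter to bulb output neurons, so that dendrites can be followed.
3. Count labeled cells whose dendrites lie wholly outside donor glomeruli. Retire carriers that exceed driverless clutchmates, because these cells reveal errors that staining cannot.
4. Check for expected partners and stain for receptor, since low expression can mimic a missing connection.
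5. Recount after changing dose, as extra ligand could add errors.
6. Report each partner's frequency across bulbs, and verify new ones by electron microscopy or paired recordings.

The fly evidence is limited and labs disagree, so never skip step 3 in fish.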